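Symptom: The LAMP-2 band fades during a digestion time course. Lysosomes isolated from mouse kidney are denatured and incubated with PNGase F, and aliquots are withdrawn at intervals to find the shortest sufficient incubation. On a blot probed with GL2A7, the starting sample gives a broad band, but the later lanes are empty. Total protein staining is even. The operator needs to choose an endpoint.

Likely cause: GL2A7 no longer recognises the digested protein, so no core band appears. Fading does not establish that digestion is complete.

Remedy: Reprobe with an antibody validated on deglycosylated LAMP-2, such as a suitable cytoplasmic tail antibody. Choose the time at which its band stops shifting, at roughly 40-50 kDa.

Check: This behaviour is not seen consistently across laboratories, so include an enzyme-free sample incubated for the longest interval. A normal signal there, with a core band from the second antibody, supports lost recognition. If that sample also fades, investigate proteolysis or handling.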